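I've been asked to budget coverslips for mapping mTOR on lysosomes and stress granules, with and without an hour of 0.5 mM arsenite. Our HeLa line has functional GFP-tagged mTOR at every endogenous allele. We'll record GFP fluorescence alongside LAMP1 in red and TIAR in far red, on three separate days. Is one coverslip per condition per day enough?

Anyone would ask about overexpression, but this fusion is made from the native locus. What gives me pause is having one readout for two populations, since a probe that recognises only some forms makes the rest look absent. Antithrombin does that with the sugar heparan sulfate, losing its binding after an enzyme knockout although most 3-O-sulfate groups survive in other motifs.

With mTOR immunostaining, this would double my count. After arsenite, 7C10 shows the lysosomal pool and sc-1549-R the granule pool, and these two rabbit antibodies need parallel coverslips.

That problem requires a step in which something must bind mTOR, however, and we have none. The fluorophore travels with the protein and shines whether or not an antibody could reach it. I'll budget six experimental coverslips, one untreated and one stressed each day, and measure GFP enrichment within both marker masks in the same cells.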